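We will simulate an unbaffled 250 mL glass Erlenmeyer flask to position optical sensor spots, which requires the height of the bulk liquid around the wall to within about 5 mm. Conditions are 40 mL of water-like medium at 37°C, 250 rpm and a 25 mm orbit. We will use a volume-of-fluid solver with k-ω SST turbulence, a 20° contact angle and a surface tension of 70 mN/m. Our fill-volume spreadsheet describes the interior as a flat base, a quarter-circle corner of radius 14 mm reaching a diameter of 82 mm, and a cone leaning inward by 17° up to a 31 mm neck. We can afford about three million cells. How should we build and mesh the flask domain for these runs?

Begin by drawing what the spreadsheet describes. The flat base extends to a radius of 27 mm, and the quarter circle ends 14 mm up, at a radius of 41 mm, with the wall vertical. The cone then starts abruptly at 17°, leaving a crease all round the flask.

That description was made for calculating volumes, where a crease hardly matters. Real glass curves smoothly, and your liquid will sweep across this very height on every revolution. A false corner could disturb the wall flow and the moving contact line. The error might stay within 5 mm, but removing it is free. Continue the arc through 107°, so that it meets the cone tangentially about 18.1 mm up, at a radius of 40.4 mm. The cone moves outward by only about 0.6 mm and reaches the neck near 100 mm.

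Now consider the cell budget. The interior holds roughly 300 mL, so three million uniform cells would be just under half a millimetre across, comfortably finer than your tolerance. They will not resolve the thin film left on the glass, but you need the bulk edge, which you can read about a millimetre inside the wall. The contact angle should mainly affect the meniscus, and the turbulence model should matter less than the balance of gravity and rotation that sets the overall shape. A symmetric wedge will not work, because the liquid gathers on one side.

I would build the full three-dimensional flask with the tangent corner, and use a hexahedral mesh with a central block to avoid collapsed cells on the axis. Use cells of about 0.4 mm near the wall and through the swept region, a few thin wall layers, and coarser cells toward the neck. Make one coarser run to check that the bulk height shifts by less than about 2 mm. I am fairly confident this will meet your tolerance.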